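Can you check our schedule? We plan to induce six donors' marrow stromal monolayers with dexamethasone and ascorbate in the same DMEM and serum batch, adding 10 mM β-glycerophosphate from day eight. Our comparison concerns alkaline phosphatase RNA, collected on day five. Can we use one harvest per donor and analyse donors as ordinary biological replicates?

A strong stimulus can undermine its intended response, as when an overly hot pulse scatters the start of replication in fly glands, probably by stalling transcription. In marrow cultures, high phosphate can spoil mineral and shift markers, while β-glycerophosphate releases it unequally across donors, ages and feeds. Laboratories differ on this, so later measurements would call for trying 3 mM sodium phosphate and checking calcium-to-phosphate ratios.

All of that requires the supplement to be present. Yours arrives three days after the RNA is collected, and cannot affect it. Keep the medium as planned, harvest on day five, and count each donor as one replicate.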